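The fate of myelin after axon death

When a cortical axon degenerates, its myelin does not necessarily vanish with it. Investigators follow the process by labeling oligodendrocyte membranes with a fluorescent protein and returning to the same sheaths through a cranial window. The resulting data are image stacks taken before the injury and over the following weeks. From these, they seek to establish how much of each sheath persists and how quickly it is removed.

Collect the whole series by two-photon microscopy, with settings chosen to reveal degenerating membrane. An abandoned sheath can form bright islands linked by faint bridges, and confocal images may show only the islands. Subtracting the spaces between them probably exaggerates loss, even after normalization.

Measure islands and bridges together, omitting only receded ends and signal-free intervals beyond a conventional limit of about 1.5 µm. Divide by baseline length and multiply by 100.

Evidence for the discrepancy is qualitative, and neither technique guarantees complete detection. Imaging healthy and degenerating sheaths with both in one session provides a local estimate.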